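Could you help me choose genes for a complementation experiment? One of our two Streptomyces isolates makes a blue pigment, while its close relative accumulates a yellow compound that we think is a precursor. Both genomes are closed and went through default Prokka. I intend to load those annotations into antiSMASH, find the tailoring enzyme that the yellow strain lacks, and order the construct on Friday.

Start by running both bare FASTA assemblies through antiSMASH with `--genefinding-tool prodigal`, and choose candidates from that comparison. Prokka's defaults delete any coding sequence overlapping a predicted RNA, including a questionable antisense tRNA. antiSMASH accepts the resulting annotation without filling the hole, even with gene finding switched on. You could therefore spend weeks supplying an enzyme gene that the yellow strain already has. Before ordering, search your candidate protein against that strain's DNA with tblastn to confirm that the gene really is lacking.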